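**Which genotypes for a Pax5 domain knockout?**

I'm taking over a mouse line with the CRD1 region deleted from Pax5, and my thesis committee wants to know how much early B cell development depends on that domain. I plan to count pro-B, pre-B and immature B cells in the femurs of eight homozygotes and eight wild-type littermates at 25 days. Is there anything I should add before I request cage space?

**Best answer:** Add mice carrying the deletion over a null (Δ/−). Homozygous CRD1 deletions raise Pax5 about two- to threefold in pro-B cells, so your comparison changes both domain and dose. In Δ/− mice the protein is nearer normal and the defect is worse. Homozygotes alone may understate the domain's importance, even if they look badly affected.

Cross Δ/+ with +/− to get Δ/−, +/− and +/+, each a quarter of the pups, and intercross Δ/+ for Δ/Δ. Count all four side by side, identifying pro-B cells without CD19, which the severest mutants largely lack. Stain stage-matched cells for intracellular Pax5 with an antibody against retained residues 154–284, subtract the background of non-expressing cells, and normalise to +/+.

The extra protein probably compensates in part. However, one copy might supply too little when Pax5 first switches on, exaggerating the Δ/− defect, and a healthy +/− control can't exclude that for a weakened allele. Report both doses with their protein levels, trust what holds at both, and call the differences dose-dependent.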